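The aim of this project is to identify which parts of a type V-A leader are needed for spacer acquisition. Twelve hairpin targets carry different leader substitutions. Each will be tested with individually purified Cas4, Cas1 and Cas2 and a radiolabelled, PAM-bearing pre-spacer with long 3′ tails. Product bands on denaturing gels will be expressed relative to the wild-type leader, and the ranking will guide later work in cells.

Every pre-spacer will first receive about 5 µM Cas4 alone, with 1 mM DTT, for 30 minutes at 18 °C. Only then will Cas1, Cas2 and target be added for 30 minutes at 30 °C. Type V-A Cas1 can suppress Cas4 trimming, so a single mixture could leave every lane blank and the leaders impossible to rank. Since this behaviour is known from only one system, we will first compare both orders on the wild-type leader. A co-expressed, co-purified complex of the three proteins will be our fallback.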